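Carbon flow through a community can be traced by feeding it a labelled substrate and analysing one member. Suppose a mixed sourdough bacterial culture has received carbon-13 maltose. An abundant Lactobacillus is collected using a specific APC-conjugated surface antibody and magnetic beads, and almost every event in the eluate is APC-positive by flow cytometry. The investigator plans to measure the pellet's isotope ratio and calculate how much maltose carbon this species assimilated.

The purity here is counted in events, whereas the isotope ratio comes from all the biomass. A target cell with another species stuck to it is one positive event, yet both contribute carbon. A heavily labelled neighbour can thus make a weak consumer appear active. Antibody specificity offers no protection, and column washes leave such pairs together.

The remedy is to separate the partners with trypsin once the beads are bound. Begin by labelling a fresh portion with antibody for 15 minutes at room temperature and washing at 13,000 × g for 5 minutes. Disperse the pellet in 100 µL PBS supplemented with 2 mM EDTA and 3% heat-inactivated fetal bovine serum, then incubate with 10 µL anti-APC particles for 15 minutes at 4 °C. Wash in separation buffer and centrifuge as before, carefully removing the supernatant because serum contains trypsin inhibitors.

The decisive incubation follows, in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Although antigen and antibody are proteins, fluorescence and magnetic retention can persist while the neighbours come loose. Transfer the digest to a conditioned column in the magnet, collect the flow-through, wash three times, and elute outside the field in 500 µL buffer.

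This tolerance has not been established across antigens. For each new target, compare digested and undigested portions of one labelled sample, examining both fractions with cytometry gates drawn from pure cultures. Unlabelled events should become scarcer in the eluate while target recovery stays steady, and a loss of target calls for a shorter digestion. Microscopy confirms surface labelling, while plating and sequencing test for remaining species.

Finally, rinse the cells in a carbon-free buffer and process a pure culture of known isotope ratio identically, since beads and reagents also contribute carbon.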